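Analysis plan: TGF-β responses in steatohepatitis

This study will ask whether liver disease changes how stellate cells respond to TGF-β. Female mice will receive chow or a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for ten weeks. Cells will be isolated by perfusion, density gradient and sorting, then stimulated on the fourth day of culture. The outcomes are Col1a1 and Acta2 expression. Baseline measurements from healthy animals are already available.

The natural first choice is to reuse the chow protocol and refilter the reagents if cultures turn cloudy. That would miss the likely source of contamination in CDAHFD preparations, which is gut bacteria lodged in the liver itself.

We will instead include 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin throughout digestion, washing, gradient separation, staining and sorting, omitting them only from the EGTA perfusion. Culture medium will also contain antibiotics, since sterility is not assured. Chow baselines will be repeated under this regimen because its effects on cultured cells are uncertain.

As the source is not firmly established, a pilot will comprise one mouse from each diet and a buffer-only well, examined daily. Contamination restricted to CDAHFD cells will prompt 16S qPCR on liver.

We will not define disease-associated cells by droplet loss. These livers also yield delicate, droplet-laden cells with green autofluorescence, which we will gate against chow and analyze separately. They will be reported as presumptive stellate cells until desmin, CD45 and F4/80 co-staining has addressed possible macrophage content.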